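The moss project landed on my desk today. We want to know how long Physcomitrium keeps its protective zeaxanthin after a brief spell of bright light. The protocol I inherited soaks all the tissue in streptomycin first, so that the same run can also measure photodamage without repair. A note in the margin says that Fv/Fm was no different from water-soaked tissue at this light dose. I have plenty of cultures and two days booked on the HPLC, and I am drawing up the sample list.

Add a water-soaked series and measure its pigments at every time point. That series will answer our question about normal retention. The margin note only tells me about photosystem II efficiency. In leaves, streptomycin can prolong zeaxanthin retention with no visible change in Fv/Fm, although the epoxidase is made outside the chloroplast. Interrupted repair may be the trigger, so a gentle light dose is no safeguard.

I will split each dark-adapted culture between water and the drug, illuminate the halves together, and let them recover at 10–20 µmol photons m⁻² s⁻¹. I will freeze tissue before and after the bright period and across the next four hours. Then I will plot 100 × (Z + 0.5A)/(V + A + Z), using the amounts of zeaxanthin, antheraxanthin and violaxanthin. If the treated halves lag after reaching the same maximum, the inherited protocol overstates retention.

What little is known comes from flowering plants, so moss could behave differently. I will use the first HPLC day to estimate variance, then replicate enough to see a ten-point gap.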